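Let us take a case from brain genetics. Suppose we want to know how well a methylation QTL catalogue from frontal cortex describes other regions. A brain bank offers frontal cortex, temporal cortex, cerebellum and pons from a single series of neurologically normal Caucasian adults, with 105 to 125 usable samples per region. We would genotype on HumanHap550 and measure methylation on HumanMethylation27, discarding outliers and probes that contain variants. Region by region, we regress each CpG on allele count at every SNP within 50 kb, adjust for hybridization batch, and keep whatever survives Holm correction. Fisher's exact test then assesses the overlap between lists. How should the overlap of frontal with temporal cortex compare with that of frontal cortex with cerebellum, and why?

A variant will appear on two regional lists when it affects methylation in both tissues strongly enough to survive Holm correction. With 105 to 125 samples per region, power is broadly comparable and favours common variants with large local effects. Many of these act across cell types, but others depend on which transcription factors are present and which chromatin is accessible. Frontal and temporal cortex share a developmental origin and similar mixtures of neurons and glia. Cerebellum arises from the hindbrain and is dominated by granule neurons with a distinctive methylation pattern.

One concern is that the regions come from the same donors, so a chance association between genotype and a person's general methylation level could recur across tissues. To create substantial overlap, however, many such associations would have to pass a correction designed to make even one false positive per list unlikely. Shared donors can help real but borderline effects pass together, making overlap somewhat higher than it would be between independent cohorts. That applies to both comparisons, and although it may slightly favour the more closely correlated cortices, it is unlikely to determine their ranking.

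Linkage disequilibrium also lets one causal variant contribute many SNP–CpG pairs, which makes Fisher's P values overly small. The same haplotypes underlie every region, so this should not reverse the comparison. Shared proportions, also counted by distinct CpG, describe the overlap better than the P values do.

Frontal cortex should therefore overlap more with temporal cortex than with cerebellum, with both overlaps well above chance. Local sequence effects supply a core shared across the brain, while similar cell composition and regulation add further sharing between the cortices. The frontal catalogue should be a good guide to temporal cortex and a more partial guide to cerebellum.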